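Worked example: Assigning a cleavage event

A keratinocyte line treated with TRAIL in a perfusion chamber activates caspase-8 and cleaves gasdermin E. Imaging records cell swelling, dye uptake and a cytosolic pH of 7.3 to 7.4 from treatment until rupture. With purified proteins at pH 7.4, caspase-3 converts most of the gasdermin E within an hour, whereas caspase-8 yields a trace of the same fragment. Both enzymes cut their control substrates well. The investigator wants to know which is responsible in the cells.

The evidence favours caspase-3, with caspase-8 acting upstream. A neutral assay can mislead when the cells being modelled become acidic, because caspase-8 appears to cut gasdermin E considerably better near pH 6.5. These keratinocytes remain at the pH of the assay until they burst. The weak cleavage is therefore a fair guide, and an ordinary dose and time series in the existing buffer is appropriate.

Incubate 2 µM substrate with several concentrations of each caspase, include a tube without enzyme, and sample at 0, 30 and 120 minutes. Measure the cleaved fraction, f, in partly digested samples. Provided that substrate is well below Km, estimate kcat/Km as −ln(1 − f)/(E × t), where E is the active enzyme concentration and t is time.

Both enzymes cut at Asp270, so band size cannot identify the one at work in cells. Deplete each separately. If removing caspase-3 suppresses the fragment while caspase-8 is still activated, conclude that caspase-8 acts mainly indirectly under this treatment, at about pH 7.4.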